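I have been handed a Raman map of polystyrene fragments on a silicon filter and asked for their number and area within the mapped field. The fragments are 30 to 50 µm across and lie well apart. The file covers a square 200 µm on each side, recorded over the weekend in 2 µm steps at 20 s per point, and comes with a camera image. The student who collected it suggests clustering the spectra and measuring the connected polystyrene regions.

Would clustering lose anything here? Maps read low when short exposures leave weak spectra unassigned, erasing rims and whole particles. That calls for optical sizing and a longer spectrum from each centre. But this map already has 20 s at every point, with at least fifteen steps across each fragment, so that cause is absent.

I will cluster as suggested, count the connected polystyrene regions and multiply their pixel total by 4 µm². Mapping performance differs among labs, so I will glance at the camera overlay as I export the numbers.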